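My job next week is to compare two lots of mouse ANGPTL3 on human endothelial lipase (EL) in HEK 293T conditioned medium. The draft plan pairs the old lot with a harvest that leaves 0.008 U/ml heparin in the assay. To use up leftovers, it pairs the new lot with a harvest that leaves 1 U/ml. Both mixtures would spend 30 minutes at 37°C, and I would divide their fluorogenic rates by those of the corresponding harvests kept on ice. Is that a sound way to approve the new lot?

I don't think it is, because the new lot could pass even if it were dead. At 1 U/ml, heparin shortens the half-life of this EL preparation at 37°C by around 40%. Enzyme on ice decays far more slowly. My ratio would count both ordinary warm decay and the extra loss with heparin as the work of ANGPTL3.

Could I just warm each reference alongside its sample? That would account for decay, even though I don't know why heparin speeds it. But 1 U/ml also blocks ANGPTL3 inhibition, so now a perfectly good lot could fail. Above all, I need both lots tested on the same low-heparin enzyme.

First, I'll check whether there is enough of that harvest. If not, I'll collect more with 0.1 U/ml heparin and dilute to 0.008 U/ml in the assay. Going heparin-free would cost too much yield. I can't assume that the trace has no effect on half-life, so all wells will come from one pool.

Second, I'll keep the pool cold while setting up vehicle, old lot and new lot, with the two lots at equal concentrations.

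Third, everything gets 30 minutes at 37°C, including vehicle. Working at room temperature would spare the enzyme but markedly weaken the inhibition I want to see.

Fourth, I'll add substrate and calculate 1 − (rate with the lot / rate with vehicle) for each lot.

If anyone wants the high-heparin condition as well, I'll add 1 U/ml to portions of the same pool, with and without ANGPTL3, and compare those only with each other. They won't count toward approval.

I'm leaving the leftover harvest out, and I'll approve the new lot only if it inhibits about as well as the old one at 0.008 U/ml.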